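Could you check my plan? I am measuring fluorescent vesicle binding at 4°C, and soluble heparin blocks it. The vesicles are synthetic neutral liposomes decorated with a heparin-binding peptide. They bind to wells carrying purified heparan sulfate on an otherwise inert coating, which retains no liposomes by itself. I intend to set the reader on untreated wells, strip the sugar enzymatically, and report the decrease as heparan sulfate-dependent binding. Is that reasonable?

Yes. Extra detector headroom matters when heparan sulfate might impede binding to other sites. Natural fibroblast vesicles, though blocked by heparin, can bind fibroblasts roughly twice as well after its removal. Reports vary, so check that if you move to cells.

Your liposomes carry no heparan sulfate, and your wells offer nothing else to bind, so digestion has no sites to expose. Keep your settings, run heparinase beside mock treatment, and confirm removal. Subtract the signal from coating-only wells, then report 100 × (1 − digested/mock) as the percentage lost.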